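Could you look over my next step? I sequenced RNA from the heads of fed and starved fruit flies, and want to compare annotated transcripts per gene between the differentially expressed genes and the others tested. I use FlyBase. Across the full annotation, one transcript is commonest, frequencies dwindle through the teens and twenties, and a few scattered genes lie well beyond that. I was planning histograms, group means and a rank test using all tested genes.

Taking every count at face value is standard, and it misleads when an annotation stops recording transcripts at a fixed number, making the top value mean "that many or more". The warning sign is a sharp cutoff, as at ten in Ensembl 112 for Atlantic salmon. Your distribution trails away into isolated high values, so there is no ceiling to handle.

Go ahead with all tested genes. Plot the whole range, calculate ordinary means, and use a permutation Wilcoxon test stratified by expression. Describe the outcome as a comparison of annotated transcripts.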